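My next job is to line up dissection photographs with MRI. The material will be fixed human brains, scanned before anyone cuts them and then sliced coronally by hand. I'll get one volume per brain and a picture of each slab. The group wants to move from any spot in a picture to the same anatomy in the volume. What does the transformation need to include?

My first instinct is to find a plane and warp within it. But these faces generally match curved surfaces in the volume, and no sideways adjustment will repair a depth error. I need a final stage that solves for in-plane and through-plane displacement together. Its bounds must be loose, because 6.5 mm of depth shift sometimes occurs and isn't a cap.

To get there, I'll mask background and damage, go to grayscale at voxel resolution, and minimize the distance between modality independent neighborhood descriptors. Manual placement comes first, then rigid search, 3D affine, and in-plane fitting at about 32 control points.

At every stage I'll check the Jacobian and the gray-white outline on the left, right and midline. A closed interhemispheric fissure can come with local mismatches. Perhaps the hemispheres slide during cutting, but that's only a possibility, and the case for fitting them separately rests on very little, judged by eye.

I'll keep one bilateral 3D fit wherever it aligns. Elsewhere I'll fit each hemisphere, blend smoothly and look again.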